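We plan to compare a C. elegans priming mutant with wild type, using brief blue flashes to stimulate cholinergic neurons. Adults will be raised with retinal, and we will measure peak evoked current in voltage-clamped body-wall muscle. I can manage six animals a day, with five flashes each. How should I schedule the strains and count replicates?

A peak after a strong stimulus can conceal weakness, much as cold detergent leaves even loosely attached raft proteins insoluble. That requires a readout that stays high when its input falls. In calcium imaging, priming mutants can reach normal peaks, probably because their muscle is more excitable, and only fatigue under sustained light betrays them.

Your voltage clamp takes muscle excitation out of the measurement. You record the synaptic current itself, which falls sharply in severe priming mutants, so peak amplitude is appropriate.

Alternate the strains, three animals each per day, using several independent cultures. Space the flashes identically, average them within each animal, and count animals as replicates. Set the final number from pilot scatter.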